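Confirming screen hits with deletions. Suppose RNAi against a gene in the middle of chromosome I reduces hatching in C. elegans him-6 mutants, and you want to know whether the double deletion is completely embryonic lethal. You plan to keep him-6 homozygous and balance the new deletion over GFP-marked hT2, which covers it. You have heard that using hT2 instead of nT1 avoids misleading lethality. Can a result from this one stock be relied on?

Using hT2 works for mus-81; him-6 and slx-1; him-6. These leave no viable progeny from nT1 stocks, but hatch at about 15–20% from hT2 stocks. For a new gene, hT2 is a reasonable first choice that might still give a misleading zero.

1. Outcross both deletions at least four times to reduce background differences, then build the stock.
2. Score eggs from non-green daughters of green mothers. Use this first homozygous generation, as viability may drift later.
3. If larvae appear, propagate them to establish that survival is real. Quote the rate as that of hT2-derived animals, since other routes could give other rates.
4. If none appear, outcross again and genotype double homozygotes from heterozygotes carrying no balancer. Additional eggs from the first stock cannot test whether the zero depends on that stock.
5. Count about ten whole broods from each source in parallel, and check whether hatchlings mature and reproduce.
6. Log the zero under the hT2 stock until this is done. Classify the hit as completely lethal if both sources give zero, and adopt the rebuilt line if it breeds.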